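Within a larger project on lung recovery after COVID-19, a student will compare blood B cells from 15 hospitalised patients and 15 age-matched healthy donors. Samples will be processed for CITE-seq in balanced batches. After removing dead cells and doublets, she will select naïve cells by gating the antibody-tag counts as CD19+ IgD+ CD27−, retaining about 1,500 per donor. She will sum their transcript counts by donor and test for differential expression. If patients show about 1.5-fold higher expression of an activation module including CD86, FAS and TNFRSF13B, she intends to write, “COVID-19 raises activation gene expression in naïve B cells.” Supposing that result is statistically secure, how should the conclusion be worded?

Summing counts gives me an average over whatever falls inside the gate, and that average can rise because cells express more or because the mixture of cells changes. Balanced batches make a processing artefact unlikely, doublet removal limits contamination by other cells, and testing by donor avoids inflated replication. None of those steps tells me whether the gate holds the same mixture in both groups.

CD19+ IgD+ CD27− includes resting naïve cells, but also transitional cells, CD11c-high CD21-low cells often called activated naïve or atypical, and some unswitched memory cells lacking CD27. Severe infection can shift these proportions considerably, although results on how many memory cells fall inside this gate are mixed across labs. CD86, FAS and TNFRSF13B are also the kind of genes I would expect memory-like and atypical cells to express more strongly as part of their usual state, so this rival predicts the very module she is testing.

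Is it large enough to matter? If a minority expresses the module at ten times the resting level and grows from 2% to 9% of the gate, the average moves from 1.18 to 1.81. That is about 1.5-fold with no change in any cell type's expression. Those figures are illustrative, but they require only about a hundred additional cells among 1,500. Such a shift could reflect activation of naïve cells, expansion of an existing subset or loss of resting cells from blood, and a smaller p-value cannot separate them.

Her single-cell data could address this, but the summed result alone does not. The word “raises” also claims too much, since hospitalised patients differ from healthy donors in treatment and general acute illness as well as infection.

I would write, “Activation-module expression was about 1.5-fold higher in the pooled CD19+ IgD+ CD27− B cells of patients hospitalised with COVID-19 than in those of healthy donors; this may reflect altered subset proportions, higher expression within subsets, or both.” I am confident that this is supported. A composition shift is a substantial risk to the original claim, though unproven.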